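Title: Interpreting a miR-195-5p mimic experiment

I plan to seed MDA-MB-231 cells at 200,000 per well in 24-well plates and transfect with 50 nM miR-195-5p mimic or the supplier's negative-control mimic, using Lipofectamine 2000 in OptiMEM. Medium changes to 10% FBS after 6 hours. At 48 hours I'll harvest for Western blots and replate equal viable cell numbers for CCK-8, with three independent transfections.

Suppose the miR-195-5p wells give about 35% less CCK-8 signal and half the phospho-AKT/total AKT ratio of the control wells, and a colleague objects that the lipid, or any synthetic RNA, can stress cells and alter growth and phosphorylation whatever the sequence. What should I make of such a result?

CCK-8 responds to cellular reducing activity, which depends on the number of viable cells and the metabolism of each. The blot ratio responds to the fraction of AKT phosphorylated at harvest. Lipid and synthetic RNA can affect both, so the colleague's mechanism is real. However, the control wells receive the same lipid, the same concentration of a comparable duplex, the same six-hour exposure and the same medium change. If the miR-195-5p sequence did nothing, both groups would be similarly stressed, and their signals would be about equal. To explain a 35% loss and a halved ratio, sequence-independent stress would have to differ substantially between two matched transfections, which is unlikely.

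Cell density could also influence these readouts, since 200,000 cells in a 24-well plate will be crowded by 48 hours. Both groups start equally crowded, though, and contact effects would tend to lower signalling in the faster-growing controls, narrowing the difference. Replating equal viable numbers removes simple carry-over of earlier cell loss, while dividing by total AKT accounts for differences in the amount of that protein.

The result should therefore be read as a sequence-dependent effect: relative to the control mimic, miR-195-5p mimic reduces viable-cell metabolic signal, most likely through reduced growth or survival, and lowers AKT phosphorylation. The colleague's objection is already answered by the negative control. Untreated or lipid-only wells would measure the shared cost of transfection but are not needed for this comparison. The conclusion applies to overexpression at 50 nM, and showing that reduced AKT activity causes the growth effect would be a separate rescue experiment.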